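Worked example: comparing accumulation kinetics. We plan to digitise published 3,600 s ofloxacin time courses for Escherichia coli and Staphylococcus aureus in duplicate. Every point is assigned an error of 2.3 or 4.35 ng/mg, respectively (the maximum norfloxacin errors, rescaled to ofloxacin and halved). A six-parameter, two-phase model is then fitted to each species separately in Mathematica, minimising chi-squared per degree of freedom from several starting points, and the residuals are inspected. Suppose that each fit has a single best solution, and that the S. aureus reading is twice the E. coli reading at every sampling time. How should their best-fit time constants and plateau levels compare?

Chi-squared is the sum of the squared residuals, each divided by the square of its assigned error. When every point in a time course has the same error, that error comes outside the sum as a constant, as does the number of degrees of freedom. The fit is then ordinary least squares.

Borrowing the errors from norfloxacin and halving them may look like a choice that could move the answer. To do so, it would have to change the weight of some points relative to others within a fit. Here each species has a single error value and is fitted separately. Halving that value multiplies chi-squared by four everywhere and leaves the minimum in exactly the same place. It affects the apparent goodness of fit and the parameter uncertainties, but neither enters into the best-fit values.

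Now consider the data. The plateaus set the model's vertical scale, while the time parameters set its shape. Doubling both plateaus with the timing unchanged doubles the curve at every point, turning the best fit for E. coli into the best fit for S. aureus.

The time constants, including the timing of the switch between phases, will therefore be the same for the two species, and both S. aureus plateaus will be twice those of E. coli. The residuals will have the same pattern, twice as large in ng/mg for S. aureus.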